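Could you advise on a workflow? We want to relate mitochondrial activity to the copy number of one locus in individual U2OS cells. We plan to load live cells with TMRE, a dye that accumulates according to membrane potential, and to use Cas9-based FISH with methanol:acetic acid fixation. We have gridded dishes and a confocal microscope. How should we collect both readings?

You have a label that must face harsh processing, and such labels often outlast expectations, provided something durable holds them. The exon junction complex, for instance, stays on RNA in strong detergent because it is locked around the strand.

Similarly, histone antibody staining completed on methanol-fixed cells can survive your fixative without crosslinking, although acid applied first largely abolishes it. Labs report mixed results, so anyone relying on that should check it.

Your dye, however, has no anchor. Only the voltage across a living membrane concentrates it, and fixation ends that voltage. Take the usual route: image TMRE in live cells and record their grid positions. Then fix, perform FISH, find the same cells and pair the readings.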